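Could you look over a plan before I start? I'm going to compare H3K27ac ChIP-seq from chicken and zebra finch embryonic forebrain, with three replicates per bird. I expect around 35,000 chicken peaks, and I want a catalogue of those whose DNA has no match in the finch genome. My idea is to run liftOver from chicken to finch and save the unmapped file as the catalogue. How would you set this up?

Admit a peak to the catalogue only if both liftOver and an independently built multispecies alignment fail to place it. One source can miss peaks that the other finds, which could inflate your list. On matching assemblies, run liftOver at minMatch 0.1 and query Ensembl's bird-containing EPO alignment. Extra placements aren't guaranteed correct, so first try a few hundred failures and some successes, requiring 10% aligned in both sources. If many failures map with matching flanking genes and shared placements agree, combine the sources. If few map, keep liftOver alone. If placements conflict or break gene order, tighten the cutoff.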